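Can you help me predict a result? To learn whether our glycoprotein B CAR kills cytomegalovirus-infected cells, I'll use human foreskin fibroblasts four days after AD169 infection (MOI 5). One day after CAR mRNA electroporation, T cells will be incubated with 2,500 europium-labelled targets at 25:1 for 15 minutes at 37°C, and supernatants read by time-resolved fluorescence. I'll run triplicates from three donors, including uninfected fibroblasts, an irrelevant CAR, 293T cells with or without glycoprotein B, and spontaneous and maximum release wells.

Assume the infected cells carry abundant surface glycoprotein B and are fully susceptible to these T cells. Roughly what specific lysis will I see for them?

The detail that stands out is the 15-minute incubation. Europium release reports loss of target membrane integrity, and these assays normally run for about two to four hours.

Could the assay end before susceptible cells have had time to die? The T cells must first settle onto the targets, form synapses and degranulate, which takes minutes to tens of minutes. The initial perforin pores are quickly repaired, and most label escapes later, as granzyme-driven death progresses, typically over tens of minutes to hours. A 25:1 ratio and abundant glycoprotein B help cells engage promptly, but do little to shorten those later steps. At 15 minutes, some targets will have received a lethal hit, yet very few will have released their label.

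I would therefore expect specific lysis close to zero, roughly 0–5%, even though the infected cells are fully susceptible. It will probably be indistinguishable from uninfected fibroblasts or the irrelevant CAR, and some wells may give slightly negative values. The glycoprotein B-positive 293T cells should also be near baseline, which is your clue that the timing is responsible. Maximum release will look normal because detergent acts almost immediately, and all three donors will share the same limitation. Such a result would tell you nothing about viral resistance or CAR potency.

Briefly spin the cells together and sample separate wells at one, two and four hours, each with its own spontaneous and maximum release controls. Calculate specific lysis as 100 × (experimental − spontaneous)/(maximum − spontaneous). Check spontaneous release for the infected fibroblasts separately, aiming for less than roughly 25–30% of maximum. By two to four hours, susceptible targets should show clear CAR-dependent lysis, plausibly in the tens of percent, although the exact level will depend on donor and CAR expression.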